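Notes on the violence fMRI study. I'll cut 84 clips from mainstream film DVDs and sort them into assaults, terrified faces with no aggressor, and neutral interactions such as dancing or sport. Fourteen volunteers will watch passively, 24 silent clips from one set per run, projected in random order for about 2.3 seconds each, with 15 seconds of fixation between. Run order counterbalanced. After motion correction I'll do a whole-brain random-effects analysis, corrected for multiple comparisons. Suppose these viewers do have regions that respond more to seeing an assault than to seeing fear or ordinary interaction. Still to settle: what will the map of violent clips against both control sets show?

Subtraction retains anything that differs consistently between sets, which could include brightness. But each set averages about 28 varied clips, and luminance mainly affects early visual cortex, which responds more to contrast than to mean level. To pass both comparisons, assaults would have to differ from both controls in the same direction, and frightening scenes are probably lit much like assaults. Any residue should be modest and occipital, and wouldn't plausibly explain higher-order clusters.

Requiring violent to exceed each control, the map should therefore show the assault-preferring regions, plausibly including lateral orbitofrontal and temporal cortex. With fourteen people and whole-brain correction, expect the strongest to survive and weaker ones to be missed.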